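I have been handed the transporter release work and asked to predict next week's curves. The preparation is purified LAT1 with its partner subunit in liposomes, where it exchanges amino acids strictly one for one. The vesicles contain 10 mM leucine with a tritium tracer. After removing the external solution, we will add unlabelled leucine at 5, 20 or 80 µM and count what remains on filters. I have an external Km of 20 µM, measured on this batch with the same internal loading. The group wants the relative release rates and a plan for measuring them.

My first thought is to scale release by external occupancy, S/(Km + S). Before I do, I should ask whether the added substrate changes what the inner face of the transporter sees.

That is the worry with OCT1. A second substrate outside loaded cells can inhibit efflux and roughly double retention within two minutes, even well below its uptake Km and without inhibiting uptake. A plausible, unproven explanation is that it builds up inside and blocks export.

Here, though, leucine is exchanged one for one with leucine. Each molecule that enters replaces an identical one, so the interior stays at 10 mM and no new competitor can accumulate. My Km was also measured with that same interior. The occupancy calculation applies, and I will go ahead with it.

1. I calculate the fractions of maximal exchange as 5/25 = 0.2, 20/40 = 0.5 and 80/100 = 0.8. The predicted initial rates above leak are therefore in the proportion 1 to 2.5 to 4.

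2. I remove external leucine by gel filtration and divide one vesicle pool among all conditions, so that loading is equal.

3. I dilute the vesicles into each leucine solution and into plain buffer. I use enough volume to keep external concentrations steady and the return of tracer negligible.

4. I take a time-zero sample and several early samples, filter and rinse them cold, and subtract the filter blank from each count.

5. I plot the natural logarithm of the fraction remaining against time and take the negative initial slope as k. Subtracting the buffer value removes the leak.

6. I fit the corrected values to k = kmax × S/(20 + S), with S in µM, and report kmax with its uncertainty across repeat runs.

For the group's sketch, I will draw buffer as the highest retention curve, with the 5, 20 and 80 µM curves falling progressively faster beneath it.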